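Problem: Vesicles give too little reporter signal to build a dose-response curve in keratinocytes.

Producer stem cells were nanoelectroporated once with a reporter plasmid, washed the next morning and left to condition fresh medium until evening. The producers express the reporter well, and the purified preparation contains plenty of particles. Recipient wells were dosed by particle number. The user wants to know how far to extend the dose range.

Likely cause: The morning wash may have removed most of the exported message. Vesicle mRNA can reach its maximum about 8 hours after poration and decline quickly. Secretion peaks later, at roughly 12 hours, and cellular transcript stays high longer still. Neither of your quality checks therefore shows that the particles are loaded.

Remedy: Fix the harvest before raising the dose. Save and replace the medium at 4-hour intervals from poration through 32 hours, including untreated and buffer-porated controls. Separate small vesicles by size exclusion. Determine particles, N, and copies, M, using DNase-treated RNA, a synthetic standard curve and controls lacking reverse transcriptase. Combine fractions from the first onward, ending when they contribute many particles but few copies.

Pooled loading is ΣM/ΣN. Divide the desired copies per well by this value to obtain each particle dose.

Verification: Confirm full-length mRNA and recipient protein production before running the whole curve. A 0–16 hour pool is a reasonable first attempt, though its support is limited and your own time course should override it.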